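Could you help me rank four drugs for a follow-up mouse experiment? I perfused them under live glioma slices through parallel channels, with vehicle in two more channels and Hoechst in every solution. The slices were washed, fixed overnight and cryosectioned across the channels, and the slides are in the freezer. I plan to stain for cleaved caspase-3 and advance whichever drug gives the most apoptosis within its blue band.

Normally you would stain first and photograph both colors together, but wetting can spread Hoechst to every nucleus, even after fixation, erasing the bands your ranking depends on.

Air-dry the slides in darkness and image the Hoechst without buffer, mountant or coverslip. Then immunostain, align the two images by tissue edges and holes, and transfer the lane centers. Rank drugs by caspase-positive area fraction against vehicle, using equally sized strips. The spreading has only been observed qualitatively, so check it by photographing a spare section before and after wetting.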